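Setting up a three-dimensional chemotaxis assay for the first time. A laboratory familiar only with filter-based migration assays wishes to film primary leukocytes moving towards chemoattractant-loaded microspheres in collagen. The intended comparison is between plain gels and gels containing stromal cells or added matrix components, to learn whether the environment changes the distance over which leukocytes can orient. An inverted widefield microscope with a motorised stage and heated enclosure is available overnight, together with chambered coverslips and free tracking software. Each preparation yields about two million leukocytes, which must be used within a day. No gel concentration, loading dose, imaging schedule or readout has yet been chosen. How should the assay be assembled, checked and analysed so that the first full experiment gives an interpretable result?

Establish chemotaxis in plain gels first. Start with 1.7 mg/ml bovine collagen, neutralised on ice, containing a million leukocytes per ml. At 100 µl per small well, one preparation covers about sixteen gels. For a chemokine, soak heparin beads at 1, 10 and 100 µg/ml for an hour, rinse, and embed them at least 1 mm apart. Set for 30 to 45 minutes at 37°C, then add minimal medium, with HEPES if you lack CO2.

Film immediately at 10x, taking short stacks away from the glass every 30 to 60 seconds for three hours (every two minutes overnight for dendritic cells). Proceed once cells move well and approach loaded beads but ignore buffer-soaked ones. If everything moves in parallel, suspect drift or flow.

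Then compare gels using the lowest clearly effective dose, with matched collagen concentration and gel age, blank beads for each condition, and at least three independent preparations.

Track with TrackMate and plot the cosine of each step's angle to the bead in 50 µm distance bins, within matched early and late time windows. Orientation range is where this falls to blank levels. Treat preparations as replicates, and report speed separately to distinguish hindered movement from lost direction. Labelling leukocytes with a cytoplasmic dye stops the software following stromal cells.

If the range shrinks over time in only one gel type, its beads might be running down faster despite identical loading. Check by measuring fluorescent chemokine just inside the bead edge, and compare gels at times when those signals still match.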